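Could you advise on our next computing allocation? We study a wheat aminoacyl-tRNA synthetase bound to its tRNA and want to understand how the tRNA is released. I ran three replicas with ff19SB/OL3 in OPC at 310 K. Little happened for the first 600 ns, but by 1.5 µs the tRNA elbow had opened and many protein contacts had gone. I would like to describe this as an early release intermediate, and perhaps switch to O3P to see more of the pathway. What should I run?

Test whether the opening depends on the water before calling it an intermediate. OPC can disrupt intricate RNA folds and protein-RNA interfaces, often after an uneventful first half microsecond. More OPC replicas could simply repeat that artifact.

Spend the allocation on ff14SB/OL3 in SPC/E, starting from the original intact complex. Match the temperature and salt concentration, use the appropriate ion parameters, and restrain structural metals identically in both setups, rerunning OPC if necessary. Inspect about four replicas at 500 ns, then take them to at least 1.5 µs.

Plot elbow tertiary contacts and interface hydrogen bonds over time with the same cutoffs, alongside separate protein and tRNA RMSDs. If only OPC opens the elbow, report the event as model-dependent. If both do, it deserves further study. The evidence for interface loss in OPC is limited, and SPC/E could bind too tightly, so seek an independent check such as chemical probing.

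Skip O3P. With your force fields, that polarizable water can disorganize protein loops, termini and metal sites, producing damage you could mistake for further release steps.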